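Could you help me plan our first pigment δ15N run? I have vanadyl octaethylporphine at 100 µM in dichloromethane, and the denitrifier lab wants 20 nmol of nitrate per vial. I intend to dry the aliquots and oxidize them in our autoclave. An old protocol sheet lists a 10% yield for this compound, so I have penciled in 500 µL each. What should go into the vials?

The nitrate you measure comes from oxidizing four nitrogen atoms per molecule, and recovery depends on the reagent. Your sheet's figure probably reflects too little base rather than insolubility. With 0.05 M potassium persulfate in 0.5 M NaOH, expect nearly complete conversion without UV pretreatment, so 500 µL would overshoot tenfold.

Dry 50 µL, which is 5 nmol, add 1 mL of reagent, cap tightly, and autoclave at 120°C for 55 minutes. The evidence is limited to pure standards, so confirm about 20 nmol of blank-corrected nitrate, and keep UV pretreatment for untested natural extracts.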